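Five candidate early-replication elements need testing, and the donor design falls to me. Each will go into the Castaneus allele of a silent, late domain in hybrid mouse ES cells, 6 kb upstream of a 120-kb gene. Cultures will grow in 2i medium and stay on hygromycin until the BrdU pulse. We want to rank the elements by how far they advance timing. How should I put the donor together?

Staying on drug means that the resistance gene will be running inside the domain while I measure it. Any accessory that acts on the property under study shifts the baseline, and a shift common to every sample is easy to mistake for biology. Here the marker could bring replication forward, probably through elongating polymerase. Inert candidates would look active, and differences among real ones might be obscured.

I cannot reason my way to the right promoter from its reputation. With a short hygromycin-TK transcript, mouse PGK advances the one late locus where the two PGKs have been compared, and human PGK does not. Human PGK rarely shifts other sites either, so it is my default, with its species checked by sequence.

Even human PGK advances timing when it drives a gene of around 100 kb, so that neighbour matters. I will keep the marker to about 2 kb, end it with a polyA signal and face it away from the gene. A sixth line will carry the cassette alone, and I will check all six for readthrough by allele-resolved nascent RNA sequencing. If that control advances beyond replicate variation, I will excise or redesign the cassette before ranking anything.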